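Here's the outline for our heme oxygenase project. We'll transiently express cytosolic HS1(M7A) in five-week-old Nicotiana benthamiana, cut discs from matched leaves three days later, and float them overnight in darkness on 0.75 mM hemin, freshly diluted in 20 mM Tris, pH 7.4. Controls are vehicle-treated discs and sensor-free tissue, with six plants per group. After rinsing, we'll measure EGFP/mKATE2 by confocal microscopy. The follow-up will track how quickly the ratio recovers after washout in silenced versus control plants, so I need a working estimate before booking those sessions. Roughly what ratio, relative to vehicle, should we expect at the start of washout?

Heme binding quenches EGFP in HS1(M7A) while largely sparing mKATE2, so the conventional expectation is a substantial fall, perhaps to half the vehicle ratio. The bath concentration far exceeds the sensor's binding range, and an overnight incubation seems generous.

For the ratio to stay unchanged, either the sensor would have to be full already or little heme would have to reach it. Prior saturation is less likely with the weakened M7A variant than with the parent sensor. Darkness could alter endogenous heme, but the vehicle discs share that treatment, and sensor-free tissue accounts for background fluorescence.

Delivery is harder to defend. Hemin aggregates in water near neutral pH, even when freshly diluted, so 0.75 mM greatly overstates the available monomer. A floating disc presents a waxy cuticle to the solution, and its air spaces do not readily flood. Hemin entering at the cut edge must then travel past walls and membranes that adsorb it, while whatever enters cells faces protein binding and degradation. Only a little needs to arrive, which leaves room for a response, but confocal fields are normally chosen in intact epidermis away from the wound, where delivery should be poorest. Discs could therefore look stained while their cytosolic heme barely changes.

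Limited uptake fits this protocol better than strong quenching, although results with hemin-bathed leaf discs differ between labs. The working estimate is about 0.9 to 1.0 times vehicle, possibly indistinguishable from it with six plants, leaving little recovery to follow. Confidence is moderate, since this rests on transport and chemistry without a calibration in this tissue.

Before booking the series, run one pilot comparing floated discs with hemin-infiltrated tissue, each against its own vehicle, imaging living cells away from wounds. Book the washout sessions only once a loading method gives a reproducible drop.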